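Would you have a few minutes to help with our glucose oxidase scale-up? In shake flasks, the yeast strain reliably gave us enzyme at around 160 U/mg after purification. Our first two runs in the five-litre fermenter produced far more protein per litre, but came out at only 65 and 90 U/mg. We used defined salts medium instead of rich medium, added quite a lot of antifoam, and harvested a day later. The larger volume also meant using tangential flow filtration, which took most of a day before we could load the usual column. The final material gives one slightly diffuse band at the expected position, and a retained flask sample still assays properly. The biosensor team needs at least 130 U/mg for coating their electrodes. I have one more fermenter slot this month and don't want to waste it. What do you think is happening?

My best bet is that some enzyme lacks FAD, because expression outran flavin supply in defined medium. Compare A280/A450 with your flask sample before using the slot.

- A higher ratio suggests missing flavin. Try 0.1 mM FAD overnight at 4 °C, desalt and reassay, although rescue may be incomplete. Supplement the next run with riboflavin (about 10 mg/L) and slow expression by inducing cooler.
- A normal ratio points to damage from late harvest or filtration. Harvest at the original time, hold pH at 5 to 6, and filter cold without foaming.
- Antifoam carryover is less likely. Spike some into good enzyme, and dose sparingly if it inhibits.

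Compare total units before and after filtration, and trial supplemented medium in flasks. If neither is conclusive, run the fermenter with rich medium.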